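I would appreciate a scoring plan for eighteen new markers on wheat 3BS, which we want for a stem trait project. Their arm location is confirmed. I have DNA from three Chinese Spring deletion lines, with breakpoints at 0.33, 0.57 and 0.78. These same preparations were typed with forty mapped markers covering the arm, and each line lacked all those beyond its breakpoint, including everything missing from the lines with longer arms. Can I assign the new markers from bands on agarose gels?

Deletion mapping data arise because each line has lost the end of an arm, so a marker stops amplifying once the break falls between it and the centromere. The reading goes wrong if some of the supposedly deleted DNA persists elsewhere in the genome. Distal markers then give bands and the losses fail to nest, which is the pattern that makes 1AL6 unreliable on chromosome 1A.

Your forty mapped markers already show consistent, nested losses in these very preparations, so go ahead with ordinary scoring.

Run each new marker on the three lines, with Chinese Spring and a water blank. Include an amplification control so that a failed reaction is not scored as a deletion. A marker present in all three lines lies between the centromere and 0.33. One missing only from the 0.33 line lies in 0.33–0.57. One present only in the 0.78 line lies in 0.57–0.78, and one missing from all three lies in 0.78–1.00. You can report those bins directly and choose markers from the one containing your target.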